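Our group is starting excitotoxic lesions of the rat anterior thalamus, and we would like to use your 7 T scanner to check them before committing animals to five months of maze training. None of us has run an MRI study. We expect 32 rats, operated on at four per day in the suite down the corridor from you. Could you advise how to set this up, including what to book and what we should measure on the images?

I'd scan each rat once, T2-weighted, about an hour after infusion, under the same anaesthetic. At 7 T, oedema from NMDA is usually already bright, while vehicle leaves little beyond the needle track. Book your eight surgery days, staggering slots of about 45 minutes per rat including setup.

Such early contrast may not hold for every toxin, dose or target, so first pilot three or four rats plus a vehicle control, comparing scans with NeuN staining at two to three weeks. If the signal is weak, scan the next day instead. Three days also works if they need longer to recover, but contrast fades over the following week or two.

Make sure your animal protocol covers imaging, transfer and the longer or second anaesthetic, and arrange safety induction and an operator. Close wounds with sutures, and avoid metal clips, ear tags and, if possible, microchips.

We'd use 1.5 to 2% isoflurane with warming and respiratory monitoring. A good starting point is coronal fast spin echo, with TR 3000 to 4000 ms, effective TE 40 to 60 ms, 0.5 mm slices and 100 to 150 µm in-plane resolution, taking about ten minutes.

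For each side, record whether the bright region is centred on the anterior thalamus, its volume, and any spread into neighbouring thalamus, fornix or hippocampus. Little or no signal suggests a failed infusion. Oedema overstates the eventual lesion severalfold, so don't exclude for spread alone. Exclude clear misses, failures or unilateral lesions, with criteria set from the pilot. Scan shams too, to match anaesthetic exposure.

Final inclusion should still rest on histology. Use NeuN, because cresyl violet also stains glia and can understate neuronal loss, especially after five months.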